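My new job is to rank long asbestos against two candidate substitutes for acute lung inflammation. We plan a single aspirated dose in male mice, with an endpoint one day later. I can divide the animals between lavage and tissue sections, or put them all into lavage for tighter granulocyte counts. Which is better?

Tighter counts would still describe only what comes loose. If groups release different proportions, replication just makes a biased comparison more precise. I remember that treated bacterial films can keep extra stain through an ethanol extraction, so that very consistent readings conceal an increase.

My saline is the solvent, and granulocytes are the stain. A badly injured lung may yield too few, possibly because of congestion, and with long mineral fibres the shortfall can reverse a ranking. I could end up placing the worst fibre below a milder one.

I'll divide the animals before dosing. At the same endpoint, I'll fix the histology lungs unlavaged and score every lobe blind for infiltrates and thickening. I'll rank on both results, and never call a fibre milder when its lesions are severe.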